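Under the electron microscope, a reversed DNA replication fork has four arms. When such forks are scarce, their return with the nuclease inhibitor mirin is read as proof that they were being degraded. But mirin also affects a competing restart pathway, possibly steering more forks into reversal. Interfering with one process can change traffic through its neighbour.

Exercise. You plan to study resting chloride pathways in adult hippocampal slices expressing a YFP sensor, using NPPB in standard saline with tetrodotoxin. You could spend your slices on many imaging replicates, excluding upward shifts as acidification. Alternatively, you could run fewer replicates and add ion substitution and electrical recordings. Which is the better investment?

Solution. As with mirin, the readout combines the intended block with any response from connected pathways, and replication cannot separate them. NPPB-sensitive entry matches degradation, while entry elsewhere matches fork formation. Here, however, the two changes may oppose each other, so excluding rises could erase real chloride loading.

Choose the second design. In cultured neurons, blocking a chloride pathway can increase chloride, probably because depolarization promotes influx through those still available. Slices need their own test. Before calling a rise acidification, replace bath chloride with gluconate down to about 8 mM, allow full exchange, and reapply NPPB. Loss of the rise would support influx. Use current clamp to establish whether NPPB depolarizes the cells.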